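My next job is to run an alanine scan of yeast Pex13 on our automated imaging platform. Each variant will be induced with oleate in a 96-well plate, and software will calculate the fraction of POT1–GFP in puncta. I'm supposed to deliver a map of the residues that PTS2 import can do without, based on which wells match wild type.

Precise scoring won't expose a defect that plentiful carrier covers up. Oleate-induced Pex13 ∆2–13 yeast looks normal at native Pex7, yet imports PTS2 cargo badly with tenfold less, while wild type manages. For my substitutions such masking is unproven, but I'll start there. I'll rerun normal-looking variants beside wild type with Pex7 lowered about tenfold by a tetracycline riboswitch, confirm matched levels by blot, and soften the reduction if wild type fails. I'll check apparent passes for membrane accumulation of Pex7. Variants failing only at low carrier will mark residues needed when Pex7 is limiting.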